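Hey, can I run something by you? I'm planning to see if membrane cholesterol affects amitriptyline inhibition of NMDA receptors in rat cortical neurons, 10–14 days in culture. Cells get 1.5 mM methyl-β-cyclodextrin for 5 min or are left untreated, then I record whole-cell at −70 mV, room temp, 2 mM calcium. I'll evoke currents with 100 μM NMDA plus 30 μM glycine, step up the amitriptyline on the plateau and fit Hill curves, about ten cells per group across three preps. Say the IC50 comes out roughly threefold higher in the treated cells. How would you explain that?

My first thought is that cyclodextrin also binds amitriptyline, lowering its free concentration. A threefold shift would need very roughly 100 μM left around the cell, though, which is implausible after washout and under continuous perfusion.

Could it damage the neurons or strip other lipids? At 1.5 mM for five minutes, extraction is mild and favours cholesterol. Injury sufficient to triple an IC50 should show up as leaky, unstable recordings, and simply losing receptors would not shift a normalized curve.

The calcium also does more than support the recording. At −70 mV it enters through NMDA receptors and desensitizes them, while the saturating glycine minimizes glycine-dependent desensitization. Amitriptyline both blocks the open channel and enhances calcium-dependent desensitization, so your IC50 combines two actions.

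I would read the shift as a real effect of cholesterol depletion, most likely on the calcium-dependent action. Disrupting rafts plausibly uncouples the receptors from nearby sodium-calcium exchangers, so the plateau is already more desensitized and amitriptyline has less to add, leaving its weaker channel block. The pore site's affinity need not have changed. I would expect the gap to narrow with low external calcium or pipette BAPTA, and to reverse with cholesterol repletion.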